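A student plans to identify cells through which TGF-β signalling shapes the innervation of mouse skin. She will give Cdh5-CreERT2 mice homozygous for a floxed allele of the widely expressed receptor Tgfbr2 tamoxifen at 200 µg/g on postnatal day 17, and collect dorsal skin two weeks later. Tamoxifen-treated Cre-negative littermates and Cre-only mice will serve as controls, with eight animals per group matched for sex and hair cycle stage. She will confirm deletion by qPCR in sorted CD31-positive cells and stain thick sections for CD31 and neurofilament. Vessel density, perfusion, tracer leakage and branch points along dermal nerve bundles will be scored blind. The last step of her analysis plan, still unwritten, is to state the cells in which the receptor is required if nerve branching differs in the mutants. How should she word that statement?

A conditional knockout places a requirement in whichever cells have lost the gene. Cdh5 encodes VE-cadherin and is commonly used to target endothelium, so it is tempting to write that nerve branching requires endothelial Tgfbr2. Because the receptor is widely expressed, however, that wording holds only if the driver spares every other relevant cell in the skin.

Consider what her controls establish. Tamoxifen-treated littermates account for the drug, Cre-only mice account for recombinase toxicity, and matching hair cycle stage removes an important source of variation in both nerves and vessels. Induction on day 17 makes an embryonic defect unlikely. Together these let her attribute a difference to loss of Tgfbr2, but they do not locate that loss. Her qPCR confirms deletion in CD31-positive cells while saying nothing about the cells discarded during sorting.

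Now consider the structure she is scoring. Dermal nerve bundles are wrapped in perineurium, a sheath of flattened cells joined by junctions to form a barrier. These cells are not endothelial and lack CD31, yet they can express VE-cadherin. There is therefore a real risk that the driver deletes Tgfbr2 in the sheath itself, particularly with a generous tamoxifen dose. Since TGF-β regulates matrix production and cell junctions, an altered sheath could plausibly change how bundles branch. Neither CD31 nor neurofilament staining would reveal those cells.

The vascular measurements cannot decide between these routes. Abnormal vessels could accompany an independent sheath defect, while normal vessels could still be sending altered signals to nerves. We can be confident that the design leaves both possibilities open, without knowing which is responsible.

She should write, "Tgfbr2 is required for normal dermal nerve branching in cells targeted by Cdh5-CreERT2, which include endothelial cells and may include perineurial cells; this experiment does not distinguish their contributions." Before narrowing that claim, she should examine a Cre reporter under the same tamoxifen regimen, staining for CD31 and a perineurial marker such as claudin-1. Labelled, CD31-negative sheaths would mean that the broader wording must stay.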